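A strip of lead acetate paper hangs above a culture of Campylobacter fetus, a bacterium of cattle. If it blackens, the isolate makes hydrogen sulfide. Read it on the standard third day, and you will file some slow producers as non-producers. By day five, most of those have darkened it.

Now picture slices of mouse brain carrying scrapie prions. Slices that overproduce prion protein degenerate within weeks, while normal ones take months. Test a protective drug in normal slices on the shorter schedule, and there is no damage yet to prevent. Both tests have a clock set by their quickest subjects.

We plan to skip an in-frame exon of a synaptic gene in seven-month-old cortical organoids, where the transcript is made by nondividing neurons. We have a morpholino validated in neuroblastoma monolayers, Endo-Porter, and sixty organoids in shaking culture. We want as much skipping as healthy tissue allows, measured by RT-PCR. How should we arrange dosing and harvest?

Notice that all our experience comes from a system that may be much faster. If you let such experience fix the stopping point, you record lateness as inability. The monolayers are our prompt sulfide producers and our overproducing slices. Following their schedule, we could underestimate skipping and abandon a good reagent.

The analogy can't supply a date or a dose. For those, look to mature retinal organoids, where skipping after one low dose can climb for a month and weekly dosing takes it higher, probably because the oligo persists while entry and RNA turnover are slow. For cortical tissue that is only a suspicion, so test it. Start near 10 µM, compare single with weekly doses, and harvest weekly for four weeks alongside control-oligo organoids. A slow response should give a rising curve. Track lactate dehydrogenase release, and add time or doses before concentration, because retinal tissue suffers from about 25 µM.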